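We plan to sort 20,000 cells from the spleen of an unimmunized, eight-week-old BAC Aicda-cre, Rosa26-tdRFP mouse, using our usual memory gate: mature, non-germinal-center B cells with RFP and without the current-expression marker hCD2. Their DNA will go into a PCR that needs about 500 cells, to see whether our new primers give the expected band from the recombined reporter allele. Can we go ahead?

**Reply:** Low DNA yield is the usual worry, but you have forty times the cells you need. More interesting is that your gate names a cell type from one marker, and so collects any other cells that share it. Aicda-cre can act during development, leaving labeled naive cells that may dominate this gate. Results vary among laboratories, and a claim about memory would call for checking transitional cells and adding independent markers.

That mixture misleads only when the answer depends on which cells were collected. Yours depends on the allele, and Cre leaves the same recombined reporter in a naive cell as in a memory cell. Either is a good template for testing primers. Sort and amplify as planned.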